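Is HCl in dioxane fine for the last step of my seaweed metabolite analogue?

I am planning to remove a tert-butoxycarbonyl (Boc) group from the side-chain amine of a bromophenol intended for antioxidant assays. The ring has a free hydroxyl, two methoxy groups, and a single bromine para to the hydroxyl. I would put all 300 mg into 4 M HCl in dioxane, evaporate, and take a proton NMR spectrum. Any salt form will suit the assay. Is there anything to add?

The detail that catches my eye is bromine para to a hydroxyl on an electron-rich ring. A bromoaminocatechol ether with bromine para to its protected hydroxyl, and ortho to a dialkylamino group, partly debrominates and partly becomes the chloride when its methoxymethyl group is removed with HCl in methanol. You have a different ring, solvent, and protecting group, so that result may or may not carry over. If it does, you would be assaying a mixture, and the chloride would show the same aromatic splitting as your product.

Spend a few milligrams finding out.

1. Treat that portion with HCl in dioxane for the planned time and give it the planned workup.
2. Analyze the crude material and your starting compound by liquid chromatography–mass spectrometry. The starting compound shows which impurities were already there.
3. Locate the bromine-79 ion of the deprotected amine, 100 mass units below the corresponding Boc compound ion. It should have an equally tall partner two units higher.
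4. Look 78 below that product ion for the debrominated compound, which lacks the bromine pair. Look 44 below it for the chloride, which has a 3:1 pair.

If deprotection is complete and neither side product forms, use HCl on the rest.

If either forms, the first thing to try is HBr generated in methanol, which works for that aminocatechol. Dissolve another small portion at about 0.1 M, cool to −60 °C, and slowly add 4 equivalents of acetyl bromide in a hood, since the addition is exothermic. Stir for 30 minutes cold and 12 hours at room temperature, evaporate under vacuum, and repeat the analysis. If bromine is still being lost, move to milder conditions or another protecting group.

Commit the batch to the conditions that pass, and get the salt composition by elemental analysis before calculating the yield or making assay solutions.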